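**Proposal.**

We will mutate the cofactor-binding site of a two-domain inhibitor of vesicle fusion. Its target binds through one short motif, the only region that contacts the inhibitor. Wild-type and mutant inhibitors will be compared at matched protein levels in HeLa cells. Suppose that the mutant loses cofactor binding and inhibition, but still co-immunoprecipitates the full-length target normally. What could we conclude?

**Review.** Poor expression is the obvious worry with an inactive mutant, but matching protein levels deals with it.

The design also resembles cases in which one signal has two sources, so that a failure goes unnoticed. Two proteases clip annexin A2 to nearly the same size, for example, and blocking either leaves a similar band. In pull-downs, this requires a spare contact: Alix Bro1-V I212D clings to Gag's p6 region after losing the nucleocapsid region, confounding the case for its cofactor.

Your target has just one binding site, so nothing could sustain recovery if that contact were lost. The full-length control is appropriate as it stands. You could conclude that the mutant retains its target contact, and that the result supports a requirement for cofactor binding in inhibition.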